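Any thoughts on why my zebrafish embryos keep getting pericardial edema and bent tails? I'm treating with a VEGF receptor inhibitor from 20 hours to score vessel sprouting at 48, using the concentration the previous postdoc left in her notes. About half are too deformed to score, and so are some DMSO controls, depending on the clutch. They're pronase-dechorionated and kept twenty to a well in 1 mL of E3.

Since controls deform too, I'd suspect crowding and pronase damage in weaker clutches, with the inhibitor adding to it.

- Use five embryos per mL at 28.5 °C in agarose-coated wells, choosing only normal embryos from healthy clutches.
- Dechorionate with forceps, or shorten the pronase and rinse five times.
- Keep DMSO at or below 0.1%.
- Try her concentration alongside a half, a quarter and a tenth, using the lowest that blocks sprouting. VEGFR blockade itself causes edema, so some may remain.

To find the culprit, split one clutch into pronase and forceps groups at five and twenty per well, all in DMSO. If all deform, try fresh E3, fresh DMSO and different parents. You can also score intersegmental sprouts at 30 hours, before most edema develops.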